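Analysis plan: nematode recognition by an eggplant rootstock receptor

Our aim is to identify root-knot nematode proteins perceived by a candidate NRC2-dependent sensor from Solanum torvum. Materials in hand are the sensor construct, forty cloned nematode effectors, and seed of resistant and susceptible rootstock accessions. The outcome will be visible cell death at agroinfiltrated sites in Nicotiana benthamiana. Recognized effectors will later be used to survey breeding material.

Rationale. We will establish the helper background before interpreting any effector result. An imported sensor can trigger N. benthamiana NRCs by itself, which would make every effector appear recognized. Changing to a moderate promoter is not a dependable cure. This mismatch is documented for very few sensors, so a pilot will determine whether it applies.

Pilot. The sensor will be expressed alone in wild-type and nrc2/3/4 plants. If it is quiet and functional in wild type, we will screen there. If only wild type dies, we will retain the candidate and move to the knockout, since supplementing wild type would leave the responsible helpers present. Death in both genotypes will require separate investigation.

Helper selection. NRCs from both species will be cloned under 35S and expressed individually in the knockout, with and without the sensor. S. torvum NRC2 is our first choice, but donor helpers can also produce effector-independent death. A helper will qualify only if it is quiet alone, quiet with our sensor, and active with a known compatible sensor and effector.

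Shortlisting. If S. torvum tolerates agroinfiltration, only effectors that kill resistant but not susceptible accessions will advance. Otherwise, all forty will be tested.

Screen. Each test site on knockout leaves will receive the sensor, the qualified helper and a single effector, at a starting OD600 of 0.2. Sites will be scored on day three.

Calling hits. A run will count only when sensor plus helper stays healthy and the known pair plus helper dies. An effector will be accepted if it causes death with our sensor but none when retested with an unrelated sensor and the same helper.

Interpretation. Hits will be reported as recognition. Any claim of resistance will await nematode infection of stable transformants, since a sensor may respond to overexpressed effectors without protecting the plant.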